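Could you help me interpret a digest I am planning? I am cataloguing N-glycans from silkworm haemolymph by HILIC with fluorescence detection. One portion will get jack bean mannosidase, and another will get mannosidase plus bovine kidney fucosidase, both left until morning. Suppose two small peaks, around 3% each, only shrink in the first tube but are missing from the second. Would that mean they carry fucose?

That result would leave their fucose content open. In tsetse saliva, minor glycans with terminal GlcNAc and no fucose give exactly this pattern, probably because the kidney fucosidase contains a little β-N-acetylglucosaminidase. With silkworm material and your enzyme lot, treat it as a risk to check. Here is what I would do.

1. Reserve some labelled pool before adding any enzyme.
2. Digest one aliquot with Streptococcus pneumoniae β-N-acetylglucosaminidase alone, in 10 μL of 50 mM sodium acetate, for 16 hours at 37°C.
3. Run it beside an undigested control. If either peak is lost, that glycan has terminal GlcNAc.
4. Obtain the composition of both peaks from undigested material by mass spectrometry, allowing 146 Da for each fucose and 203 Da for each GlcNAc.

The last step decides the matter, since a glycan can end in GlcNAc and carry fucose too. Keep both peaks out of your fucosylated total for now, and add each one only if its composition includes fucose.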